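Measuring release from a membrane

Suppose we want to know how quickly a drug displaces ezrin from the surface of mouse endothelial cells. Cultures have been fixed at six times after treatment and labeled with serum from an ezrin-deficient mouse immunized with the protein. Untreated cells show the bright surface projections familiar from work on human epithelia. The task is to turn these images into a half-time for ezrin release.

The natural first move is to fit a decay curve to surface fluorescence. That curve, however, could describe moesin or radixin, which occupy similar sites. An ezrin-deficient animal can raise antibodies against these relatives despite making them itself, and human epithelia do not establish what mouse endothelium contains. Where ezrin is scarce, even weak cross-reaction can supply the whole signal.

Before fitting, immunoblot the same endothelial cultures for all three proteins, including purified standards and ezrin-rich tissue. Assign the half-time to ezrin only if it is present and removing it abolishes the staining.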